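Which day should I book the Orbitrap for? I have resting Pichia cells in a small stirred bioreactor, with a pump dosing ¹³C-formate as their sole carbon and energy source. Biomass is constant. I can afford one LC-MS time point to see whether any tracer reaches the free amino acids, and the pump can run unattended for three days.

Plan around a harvest at roughly 24 hours. Automatic dosing keeps formate available, but it yields so little energy that resting cells probably starve anyway. Unlabelled biomass carbon then dilutes the free pools, so by day three expect lower enrichment, with methionine a possible exception. Assay residual formate every 5 to 12 hours, allow for what the pump added, and harvest sooner if consumption per unit biomass falls sharply. This timing rests on limited evidence, so freeze a later extract to compare when funds allow.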